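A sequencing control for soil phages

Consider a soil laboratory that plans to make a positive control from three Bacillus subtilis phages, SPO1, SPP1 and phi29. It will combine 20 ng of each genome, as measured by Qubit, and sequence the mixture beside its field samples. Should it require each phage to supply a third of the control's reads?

Equal shares cannot be assumed when a genome has unusual bases, and SPO1 has hydroxymethyluracil in place of thymine. The warning comes from T4, whose cytosines are hydroxymethylated and glucosylated. Pooled by Qubit, T4 is overrepresented roughly two- to three-and-a-half-fold by single-stranded ligation, yet is scarcely recovered after multiple displacement amplification. Whether SPO1's different chemistry has similar effects is unsettled, so its stock needs its own check.

Treat SPO1 and lambda DNA with RNase, clean both, and find the NanoDrop-to-Qubit ratio of each. If the ratios agree, keep one third as the working expectation. If SPO1's is much higher, divide it by lambda's and call the result k. The forecast is then k/(k + 2) for SPO1 and 1/(k + 2) for each companion. A k of 2 would give 50%, 25% and 25%, although such forecasts can err twofold.

Start with single-stranded ligation, confirm that SPP1 and phi29 come out about equal, and set SPO1's limits from the control's initial sequencing runs.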